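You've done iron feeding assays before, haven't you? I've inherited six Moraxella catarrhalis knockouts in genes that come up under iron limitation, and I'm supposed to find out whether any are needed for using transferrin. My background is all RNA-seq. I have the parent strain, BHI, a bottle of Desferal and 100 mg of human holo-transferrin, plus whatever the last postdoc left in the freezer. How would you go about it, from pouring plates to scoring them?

I haven't done bench work myself, but I'd use a feeding assay, in which Desferal stops the lawn growing and transferrin rescues it locally. First find, borrow or make a tbpA receptor mutant. Desferal that just clears the lawn can still let it grow, probably on released iron, so essential genes can look dispensable.

1. Make fresh, filter-sterilised 10 mM Desferal (6.6 mg/ml). Add it to BHI agar at 50 °C, trying 10, 20, 30, 40 and 50 µg/ml.
2. Dissolve transferrin at 50 mg/ml in HEPES saline with 10 mM bicarbonate, pH 7.4, then filter and freeze aliquots.
3. Use log-phase cultures, since prior starvation only weakens growth. Disperse clumps well, adjust to an OD600 of 0.05 and spread 100 µl.
4. Separately spot 5 µl of transferrin, buffer and 1 mM ferric nitrate. Add apo-transferrin and bovine holo-transferrin if the freezer has some.
5. Incubate at 37 °C, then photograph and measure growth zones at 24 and 48 hours. Repeat on three days, always including the parent, tbpA mutant and plain BHI controls.

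Test your knockouts at both ends of the range where the parent thrives and the tbpA mutant fails, often 30 to 50 µg/ml but dependent on strain and medium. Without that mutant, start at 50 and treat receptor dependence as unverified.

Growth on iron salt but not transferrin suggests a specific defect, while failure on both suggests a general uptake or growth problem. Failure only at high Desferal suggests an indirect role, as with copB. Complement any hits.

If the tbpA mutant keeps growing, raise the Desferal or mix your holo with twice as much apo. Partial defects, as with tbpB, show better with transferrin dilutions or broth growth curves, each calibrated separately.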